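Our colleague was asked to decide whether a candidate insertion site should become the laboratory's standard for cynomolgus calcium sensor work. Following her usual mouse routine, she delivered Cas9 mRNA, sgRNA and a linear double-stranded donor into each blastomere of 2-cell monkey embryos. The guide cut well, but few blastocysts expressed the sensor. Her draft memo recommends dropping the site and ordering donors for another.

The memo is premature, because her timing alone could explain the poor yield. The stage that favors mouse knock-in performs much worse than the zygote in cynomolgus, and 4-cell injection is poorer still despite approaching genome activation. She should retest in zygotes showing two pronuclei, adding CasRx mRNA and POLQ guides to briefly suppress the end joining that competes with accurate insertion. The stage penalty is uncertain at her locus, but a concurrent 2-cell group given the same mix would reveal it. She should judge the site by junction-verified blastocysts per injected zygote.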